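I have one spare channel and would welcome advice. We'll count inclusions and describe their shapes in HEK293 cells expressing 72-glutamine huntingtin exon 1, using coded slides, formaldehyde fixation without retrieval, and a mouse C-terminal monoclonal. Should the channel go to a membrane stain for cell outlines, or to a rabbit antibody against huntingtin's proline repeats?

Scorer bias would be most people's concern, but your coded slides deal with it.

What remains is that every object must reveal itself through one site, and neighbours in an assembly can obstruct a site while the molecule stays put. Some antibody fragments bind lone subunits of the HIV envelope protein but leave the closed trimer bare, probably because adjacent subunits cover their target.

An inclusion core could be similarly unreadable to your monoclonal. You might then call solid bodies hollow or impermeable, and undercount by an unknown amount.

Choose the rabbit antibody. Huntingtin rings are clone-dependent, and proline-repeat antibodies can fill interiors that others merely outline, although the molecular cause is unknown. Audition several clones, because some stain poorly at 72 glutamines. Keep omitting retrieval and include untransfected cells. Count inclusions visible in either channel, since the new antibody can miss some too, and classify each as ringed, filled or unlabelled in both. Where line profiles show one signal filling the other's ring, report differing epitope availability, with general antibody exclusion unlikely.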